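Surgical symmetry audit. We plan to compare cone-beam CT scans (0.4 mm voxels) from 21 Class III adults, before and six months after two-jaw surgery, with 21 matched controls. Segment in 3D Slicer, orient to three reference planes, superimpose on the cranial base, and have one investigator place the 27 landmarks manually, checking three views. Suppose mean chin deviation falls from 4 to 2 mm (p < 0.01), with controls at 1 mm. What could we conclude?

My first question is whether manual landmarking could produce a 2 mm change. With 0.4 mm voxels and three views, I'd expect roughly 0.5 mm of side-to-side error for a midline chin point, perhaps approaching 1 mm once reference-plane uncertainty is included. That gives roughly 0.7 to 1.4 mm of error in one patient's change, but only 0.15 to 0.3 mm in the mean of 21. Random scatter would mostly weaken significance. To explain the result, I'd need a consistent shift of nearly 2 mm towards the midline on postoperative scans, which is implausible for so visible a landmark. Repeating a subset would document the actual error.

I also wonder whether the midline itself could move between scans. A one-degree tilt could shift the apparent chin position by nearly 2 mm, but the cranial base is stable in adults and untouched by this surgery. Superimposing there and sharing the reference planes should leave only a small residual error, with no reason to favour improvement.

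I'd conclude that surgery reduced mean chin deviation by about 2 mm, or half, at six months. Spontaneous correction of that size is not credible in adults. The remaining mean is about 1 mm above controls, which suggests incomplete correction, although I'd need the direct postoperative comparison with controls and its confidence interval to establish that. I'd report a real improvement in skeletal chin symmetry, with the proportion still above a clinical threshold, and leave long-term stability to later follow-up.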